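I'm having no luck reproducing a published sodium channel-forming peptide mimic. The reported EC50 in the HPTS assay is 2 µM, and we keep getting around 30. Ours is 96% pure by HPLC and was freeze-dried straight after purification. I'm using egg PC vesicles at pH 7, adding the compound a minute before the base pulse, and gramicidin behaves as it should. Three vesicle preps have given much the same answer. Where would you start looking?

I'd start with how much compound actually reaches the membrane. Freeze-dried amphiphilic peptide mimics often redissolve as aggregates, even when the stock looks clear, and these can insert slowly. Three consistent preps and normal gramicidin behaviour make faulty vesicles unlikely.

Before running anything, compare your lipid concentration, readout time and normalisation with the paper's. EC50 often scales with lipid, so convert both values to mol%. If the gap remains, I'd consider these causes in order.

- The compound may be aggregated or poorly delivered. Make a fresh, more dilute stock in the authors' solvent, sonicate it, and inject into stirred vesicles, keeping solvent at about 1% or less. Compare one and fifteen minutes of preincubation. Stubborn aggregates often break up if you dissolve them in HFIP and evaporate it first.
- You may have a different salt form, or less material than you weighed. If purification used TFA, any basic groups will be trifluoroacetate salts, and HPLC purity ignores salts and water. Check content by quantitative NMR and match the published form. Extra mass alone is unlikely to explain fifteenfold.
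- The assay conditions may differ. Check cholesterol, anionic lipid, the salts on each side, and whether they added FCCP. A sodium-selective channel can be limited by proton counterflow, which gramicidin would not reveal because it conducts protons itself.

The quickest way to separate these is one afternoon at 5 µM, comparing your current method with fresh stock, longer preincubation, added FCCP, and the same loading mixed into the lipid film. Include an FCCP-only blank. Improvement with fresh stock, time or premixing points to delivery, while improvement with FCCP points to counterflow.

If nothing helps, confirm identity by high-resolution mass spectrometry and NMR against the published data, then ask the authors for a sample and their exact stock preparation. Running both batches on your vesicles will show whether the difference lies in the material or the method.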